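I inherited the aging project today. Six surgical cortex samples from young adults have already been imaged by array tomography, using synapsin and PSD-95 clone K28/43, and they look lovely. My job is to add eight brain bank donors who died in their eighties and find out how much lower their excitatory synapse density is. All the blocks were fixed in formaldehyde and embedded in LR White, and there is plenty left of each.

Normally I would keep the antibody constant and stain the new blocks, but here that could manufacture an enormous aging effect. All my older samples are postmortem, and K28/43 can give next to no specific signal in resin-embedded autopsy cortex even though PSD-95 is still there. Matching the processing does not protect me.

So I need sibling clones: K28/77 first, with K28/74 and K28/37 as alternatives. I'll run dilutions on 70 nm ribbons from several bank donors and the surgical blocks, adding synapsin and an independent PSD-95 antibody as references. I want puncta that last at least two sections, sit against terminals and stay out of nuclei. These old brains will need lipofuscin masking.

I'll choose on both reference-confirmed synapses per volume and the fraction of each clone's puncta that are such synapses. Then the young samples must be redone with the winner, and any decline repeated with another clone.

The autopsy evidence is thin, and even working clones may not recover surgical densities. Young autopsy donors would help me separate age from tissue history.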